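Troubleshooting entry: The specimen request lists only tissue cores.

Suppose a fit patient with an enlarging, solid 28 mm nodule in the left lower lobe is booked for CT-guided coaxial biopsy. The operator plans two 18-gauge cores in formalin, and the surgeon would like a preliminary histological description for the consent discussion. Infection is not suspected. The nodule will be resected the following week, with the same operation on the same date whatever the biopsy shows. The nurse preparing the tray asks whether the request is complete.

Check first what would follow from a falsely negative result. Cores from mostly solid lung lesions miss around a tenth of cancers, which matters when a benign or inconclusive report could postpone treatment or send the patient into surveillance. In those cases, material aspirated after coring should go into formalin for a cell block, which picks up about half of the missed cancers.

Here the operation and its date are fixed. The pathologist will receive the entire nodule the following week, and any cancer that the cores miss will be diagnosed in that specimen. Finding it in an aspirate a few days earlier would alter neither the treatment nor the final diagnosis. The cores can supply the preliminary description that the surgeon wants, with the ordinary understanding that the resection gives the definitive answer.

The request is therefore complete and the tray needs nothing added. Take the two cores, fix them in formalin, withdraw the introducer and proceed to surgery as scheduled.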